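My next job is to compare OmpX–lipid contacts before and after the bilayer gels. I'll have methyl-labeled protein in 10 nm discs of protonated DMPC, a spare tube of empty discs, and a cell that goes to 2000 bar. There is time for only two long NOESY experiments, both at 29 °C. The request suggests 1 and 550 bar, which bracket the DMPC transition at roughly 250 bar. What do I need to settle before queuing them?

I should find the gelation midpoint in the OmpX sample first, and choose the NOESY pressures around that. With this protein in them, the discs need about 600 bar more to gel. My planning estimate is 60 × (29 − 25) + 600, or about 840 bar. At 550 bar they would still be mostly fluid, and I would have spent both slots on the same phase.

I'll take quick proton spectra of each tube at 29 °C, going up 100 bar at a time and giving each pressure 15 minutes to settle. What I need is the inflection in the sigmoidal fall of the acyl-chain signal, because mere fading won't tell me that the lipid has gelled. The empty tube will show the size of the offset, and the loaded tube will set my conditions.

The first NOESY can stay at 1 bar. I'll queue the second just past the bottom of the drop in the loaded sample's curve.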